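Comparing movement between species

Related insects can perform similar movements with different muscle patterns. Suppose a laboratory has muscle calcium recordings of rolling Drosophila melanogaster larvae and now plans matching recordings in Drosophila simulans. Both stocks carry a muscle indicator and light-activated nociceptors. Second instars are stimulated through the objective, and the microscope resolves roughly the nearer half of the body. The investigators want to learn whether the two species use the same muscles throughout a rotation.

Comparing pooled movies can confuse a difference in muscle use with a difference in what was visible. A half-depth image shows muscles either contracting into the C-bend or relaxing out of it. Because melanogaster larvae roll toward nociceptive input, stimulation through the objective gives the contracting view around 80% of the time. Even that figure is provisional, and it should not be assumed for simulans.

1. **Select the trigger for the phase being compared.** This matters most. Use nociceptor stimulation for recruitment. For relaxation, start with an allowance of six rolls per useful movie, then adjust it from a pilot in each species. Where genetic tools permit, activate the downstream Goro command neurons, which can provide both views in melanogaster.
2. **Resolve the rotation.** About 60 frames per second suits a turn of roughly 1.6 seconds. Confirm the duration in the new species.
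3. **Compare like views.** Classify direction and visible phase independently, and publish the counts before exclusions. Compare contraction with contraction and relaxation with relaxation, even when clockwise and counterclockwise turns are balanced.
4. **Apply one activity criterion.** Require brightening together with shortening, and check in several tracked muscles that ΔF/F increases toward the bend.
5. **Normalize time.** Calculate phase = (t − t0)/T. Here t0 is when the ventral midline of a midbody segment reaches the center, and T is the time it takes to return.
6. **Restrict onset measurements to contracting views.** A muscle that blurs into the bend may still be active, so do not assign it an endpoint there.

Check the procedure on melanogaster first. Corresponding muscles should activate nearly simultaneously across segments, the wave should travel dorsally on one flank and ventrally on the other, and reversed rolls should mirror the sequence. If a muscle then appears in only one species, describe it as undetected in the phases sampled in the other, and obtain any missing view before proposing an evolutionary change.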